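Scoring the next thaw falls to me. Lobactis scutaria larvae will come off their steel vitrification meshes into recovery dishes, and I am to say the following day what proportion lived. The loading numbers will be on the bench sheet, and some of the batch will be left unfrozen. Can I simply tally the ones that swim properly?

A tally won't be enough. After this treatment, swimmers look fine yet have just a third to a half of normal volume. Cracking into live pieces is the likely reason, so I could be counting one larva twice. I'll count only well-formed, directional swimmers at 24 hours, then take scaled photographs of them and their unfrozen, same-age batchmates. From fitted ellipses I'll get V = (4/3)πb²c, with b half the longer axis and c half the shorter, and compare medians and histograms. On the sheet I'll write swimmers recovered per larva loaded and volume relative to controls.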